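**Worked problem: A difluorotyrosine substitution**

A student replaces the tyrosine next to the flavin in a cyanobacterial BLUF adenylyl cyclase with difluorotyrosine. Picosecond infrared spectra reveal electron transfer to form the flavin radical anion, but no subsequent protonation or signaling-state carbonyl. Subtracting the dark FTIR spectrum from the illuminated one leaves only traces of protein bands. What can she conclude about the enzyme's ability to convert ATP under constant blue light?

She cannot yet tell, and its efficiency could even approach wild type. Constant light can accumulate a state whose yield per flash is undetectable, while FTIR subtraction hides molecules already active in darkness. She should measure initial rates against ATP concentration, in constant light and in darkness, fit v = kcat[E][S]/(KM + [S]), and compare with wild type. A slight visible red shift during illumination would be a useful clue. How often these spectra conceal activity is unknown, so her verdict must rest on the assay.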